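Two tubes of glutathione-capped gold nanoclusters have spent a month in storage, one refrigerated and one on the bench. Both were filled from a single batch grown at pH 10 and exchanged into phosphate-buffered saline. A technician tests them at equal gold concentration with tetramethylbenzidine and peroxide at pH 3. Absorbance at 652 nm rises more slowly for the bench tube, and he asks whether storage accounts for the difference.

The pH at which these clusters grow strongly affects their peroxidase-like activity, even when their size and ligand content look alike.

**Question 1. When would that fact undermine a storage comparison?**

It would do so if the samples came from syntheses run at different pH values. Material grown without base, near pH 2, is around thirty times slower than material brought to pH 10 before heating. A gap present from the start could then be mistaken for deterioration.

**Question 2. Could that explain these two tubes?**

It could not, because both came from one batch grown in base and began with the same activity. They were also read under the same acidic conditions with equal gold. There is no need for a new synthesis or a screen of NaOH doses.

**Question 3. How should the technician proceed?**

He should make the ordinary comparison. He fits each initial linear slope, subtracts the cluster-free blank, and divides the bench value by the refrigerated value. If the shortfall exceeds the scatter between replicate wells, he can reasonably attribute it to storage.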